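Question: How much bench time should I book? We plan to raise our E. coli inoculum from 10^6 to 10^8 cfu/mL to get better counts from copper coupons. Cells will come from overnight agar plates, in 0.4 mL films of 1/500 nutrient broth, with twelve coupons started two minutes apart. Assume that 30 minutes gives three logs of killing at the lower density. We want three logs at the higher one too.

Best answer: Your timetable hangs on whether a larger population needs a longer treatment when the active material is far from being used up. Extra cells can soak up a one-off addition of an agent. They may make little difference where it is continuously fed in.

Your coupon probably acts as such a feed, and may kill by touch as well, though that explanation is untested. If you stretch the exposure to compensate for a hundred times more cells, you risk overshooting three logs and losing the very survivors you wanted.

With agar-grown E. coli on metallic copper, the log reduction, R, can be nearly independent of density between 10^5 and 10^9 cfu/mL. Book 30 minutes per coupon, or 52 minutes from first inoculation to last recovery, plus preparation and plating. Expect about 40,000 survivors each instead of 400. Get the extra cells from plates, because liquid-grown cells are harder to kill and really could change your schedule.

Not every lab sees this independence, so reserve a pilot session too. Run 10^6, 10^7 and 10^8 on the same day, with inert controls and at least three independent cultures. Old data won't serve, as R can move by a log between experiments. If the dense inoculum misses your target, choose its exposure from a time course.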